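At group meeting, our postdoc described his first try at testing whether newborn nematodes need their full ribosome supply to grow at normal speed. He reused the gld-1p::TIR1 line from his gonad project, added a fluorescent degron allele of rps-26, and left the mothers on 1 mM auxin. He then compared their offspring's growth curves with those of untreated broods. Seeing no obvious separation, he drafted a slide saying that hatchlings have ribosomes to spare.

Cross in sun-1p::TIR1 and repeat the experiment. His larvae probably never lacked RPS-26, since gld-1p can miss hatchlings even at that dose. The evidence for this is limited, but their background-corrected GFP per area, relative to controls, will tell him. Because sun-1p covers germline and early embryo, it is a plausible fit, and 250 µM IAA for a day from L4 should remove around a tenth of the protein. Even that slows growth, though only until levels rebound during L1. He should withhold the slide until he has compared rates 2.5-6 hours after hatching.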